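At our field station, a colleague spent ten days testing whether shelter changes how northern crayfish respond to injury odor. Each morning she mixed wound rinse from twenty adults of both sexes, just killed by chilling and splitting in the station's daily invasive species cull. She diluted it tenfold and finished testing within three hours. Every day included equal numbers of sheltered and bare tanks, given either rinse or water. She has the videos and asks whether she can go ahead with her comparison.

She can. Making cue daily becomes a problem when each day costs another animal and that single donor defines the day's stimulus. The remedy then is to pool about three donors once, freeze daily aliquots at −20°C and dilute after thawing. Her rinse, however, came from twenty animals a day that were being culled anyway. Freezing would save none of them, and so large a mixture averages out individual donors. Fresh preparation was appropriate, and she should confirm that her records match the ordinary procedure.

1. Use donors chilled for ten minutes and split along the midline without chemical anesthetic.
2. Section both claw palms and three abdominal joints. Wash both faces of each cut with 10 mL of water apiece, collecting 100 mL per animal.
3. Filter and combine the washings, then add nine parts water to one part rinse. Use the solution within about 3.5 hours and throw away the remainder.
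4. Add food odor and record a five-minute baseline. Exclude animals that move for less than 30 seconds, since they have little room to slow down.
5. Deliver 20 mL of cue or water per 10 L of tank water, passing within about 5 cm of the crayfish. Add food odor again and record another five minutes.
6. Report exposure as donors per liter of working solution times dose volume divided by tank volume. Here, 1 × 0.02/10 gives 0.002 donors per liter.
7. Score time moving as (after − before)/before. Responses are not uniform across laboratories, so verify that rinse gives more negative scores than water.
8. Fit shelter, cue and their interaction, with day as a block. The interaction answers her question.

Because every treatment ran every day, any remaining batch differences fall on sheltered and bare tanks alike. She has no reason to repeat the work with frozen stock.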